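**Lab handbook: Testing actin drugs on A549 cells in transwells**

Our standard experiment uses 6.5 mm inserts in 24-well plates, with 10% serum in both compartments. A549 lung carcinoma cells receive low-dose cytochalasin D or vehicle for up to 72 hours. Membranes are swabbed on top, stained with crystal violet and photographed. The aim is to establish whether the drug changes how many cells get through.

A quick membrane score could label the drug inactive or inhibitory when it actually sends more cells into the well beneath. Disturbing actin can release cells that have already crossed.

1. Prepare separate wells for 24, 48 and 72 hours with matched serum, because both time and serum influence shedding.
2. Remove inserts gently and **keep the plate**, since it holds the cells that staining misses.
3. Pellet the lower medium and count viable cells, which washing would otherwise remove.
4. Fix the floor in 70% ethanol and give it two gentle PBS washes to limit losses. Score about eight random 100× fields, or the entire floor if cells are sparse or patchy.
5. Multiply each field mean by surface area/field area, using 1.9 cm² for the floor and 0.33 cm² for the membrane. Unscaled counts underweight the floor about sixfold.
6. Record underside cells (U), floor plus floating cells (D), and U + D. The sum estimates crossing, while its parts reveal changes in anchoring.
7. Confirm viability and repeat with mitomycin C titrated to arrest division without killing, because growth and death also alter totals.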